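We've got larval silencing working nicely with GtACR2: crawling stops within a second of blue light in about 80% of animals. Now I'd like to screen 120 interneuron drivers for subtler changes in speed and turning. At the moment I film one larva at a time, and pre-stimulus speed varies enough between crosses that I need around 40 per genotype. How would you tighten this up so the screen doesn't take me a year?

I'd film groups of larvae and use each animal as its own control, which removes much of the baseline variation between crosses.

1. Track 10 to 15 larvae at once on a large agar plate, using infrared illumination at about 10 to 15 frames per second. FIMTrack or Multi-Worm Tracker will extract speed and bending.
2. Allow two minutes to settle, record 30 seconds of baseline, then give three 15-second pulses, 45 seconds apart. Compare each pulse with the period just before it, averaging per larva.
3. Standardise age and density with four-hour egg collections, and fix the retinal dose, agar and temperature. Size differences are a likely source of your speed variation.
4. Include a retinal-fed empty-driver control every day, because blue light itself makes larvae turn. Use the lowest effective intensity, and check that it's even across the plate with your working driver.
5. Screen two or three plates per genotype, treating plates as replicates. Then retest the top 15 or so from fresh crosses, with parental controls and more animals.

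At 20 drivers a week, the first pass takes about six weeks. Pilot a few first to see how small a change you can detect. If the response to blue light swamps the turning effects, switch to GtACR1 with green light, to which larvae are less sensitive.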